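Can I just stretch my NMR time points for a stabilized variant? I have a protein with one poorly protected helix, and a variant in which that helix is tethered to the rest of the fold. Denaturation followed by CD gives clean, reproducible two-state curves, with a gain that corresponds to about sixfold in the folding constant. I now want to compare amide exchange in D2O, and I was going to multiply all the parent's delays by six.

Multiplying by six would probably overestimate the variant's core half-lives and leave much of the decay unsampled. Your tether acts on a labile helix. That helix contributes to the CD signal, but the slowest amides wait for the core to open, which the tether may hardly affect. Overlapping transitions can look like a single one, however reproducible the fit.

Plan for a core rate ratio near one. Give both proteins identical delays, mostly from a quarter of the parent's half-life to three half-lives, and append a few late ones in case CD is right. You need roughly 5% precision to resolve rates differing by 30%. Start with quick 1D spectra, since the larger changes may be in fast amides near the tether, and then collect serial 2D spectra.

Calculate PF = k_intrinsic/k_observed and, under EX2 conditions, ΔΔG = RT ln(PF_variant/PF_parent). Only the best-protected core sites estimate the global gain.

This expectation rests on sparse evidence. Match buffers and check for oligomers before attributing a gap to local stabilization.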